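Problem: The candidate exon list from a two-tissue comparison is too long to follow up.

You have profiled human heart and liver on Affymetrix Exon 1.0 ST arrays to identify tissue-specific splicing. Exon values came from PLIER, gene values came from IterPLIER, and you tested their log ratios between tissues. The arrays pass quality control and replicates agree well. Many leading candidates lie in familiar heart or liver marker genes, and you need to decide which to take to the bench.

Likely cause: Expression differences are leaking into the splicing calls. Gene estimates from IterPLIER swing further than exon estimates from PLIER, so dividing by the gene overcorrects. Exons look skipped in whichever tissue expresses the gene more highly.

Diagnosis: Calculate SI = ΔE − ΔG, using heart-minus-liver differences in log2 exon and gene signal, and plot it against ΔG. A clearly negative correlation, around −0.5, is a warning. So is finding that about nine in ten calls are skipping in heart-enriched genes, with the reverse in liver-enriched genes.

Remedy: Return to the CEL files and run `apt-probeset-summarize -a rma` once with `-s` for core probesets and once with `-m` for core meta-probesets. Leave the log2 output untransformed. Keep uniquely hybridizing exons detected in either tissue (DABG p < 0.05 in at least half its samples), within genes having at least half their exons detected in each. Retest the exon-minus-gene values. Merely tightening cutoffs on the old list leaves the bias intact.

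Verification: The new plot should show no appreciable trend. Surviving candidates still need RT-PCR.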